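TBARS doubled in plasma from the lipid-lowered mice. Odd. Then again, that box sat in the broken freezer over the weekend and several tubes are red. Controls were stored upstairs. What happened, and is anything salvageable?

The doubling is most likely a storage artifact. Lipids peroxidize in thawed plasma, and the red tubes indicate hemolysis, which both promotes oxidation and interferes at 532 nm. The hemolysis probably arose at collection, or from carried-over red cells that lysed on freezing. Because only the treated box warmed up, you can't separate treatment from storage, even by dropping the red tubes.

To check, see whether TBARS tracks absorbance at 414 nm, and whether the clear tubes are high too. You can also split spare control plasma and leave half thawed for a weekend. A rise would support the explanation, but won't give you a correction factor.

I'd write off that box for oxidation measurements, including oxLDL and isoprostanes. Total cholesterol, and possibly apoB, may be usable in the clear tubes if they hold up in your mock thaw.

Look for aliquots or tissues stored elsewhere. Otherwise, rebleed both groups into EDTA, spin promptly in the cold, add about 20 µM BHT, and freeze at −80°C. Mix groups within boxes and split each animal's aliquots between two freezers.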